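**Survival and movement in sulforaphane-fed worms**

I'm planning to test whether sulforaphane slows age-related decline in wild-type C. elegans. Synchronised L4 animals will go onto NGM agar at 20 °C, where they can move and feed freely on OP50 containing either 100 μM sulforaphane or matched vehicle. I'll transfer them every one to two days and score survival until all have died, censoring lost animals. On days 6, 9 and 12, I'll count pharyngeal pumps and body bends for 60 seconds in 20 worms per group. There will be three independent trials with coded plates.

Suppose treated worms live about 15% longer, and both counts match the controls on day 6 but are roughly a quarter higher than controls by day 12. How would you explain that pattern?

Pumps and bends report neuromuscular condition, but they also respond to food and stimulation. A simple stimulant should already raise them on day 6, so a gap that opens later suggests better preservation.

Worms might avoid the treated lawn and live longer through dietary restriction. That would take a substantial, sustained drop in intake. Normal day 6 pumping argues against this, although it doesn't measure time spent on food. Unless treated worms are often off the lawn, or look pale and thin, I consider it unlikely.

If the OP50 is alive, sulforaphane could also reduce bacterial colonisation of the ageing pharynx and gut. That could be large enough to give this pattern, but it would change the route of the benefit, and the preserved function would still be real.

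I would read the result as delayed age-related decline. On day 6, both groups have lost little function, so there is little to protect. Stretching the timescale by 15% makes a treated day 12 worm resemble a control at roughly day 10.5, and during steep decline that can readily give counts a quarter higher. Both groups should be falling, with the treated worms falling more slowly. Repeat on killed OP50 before claiming that the compound acts directly on the worm.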